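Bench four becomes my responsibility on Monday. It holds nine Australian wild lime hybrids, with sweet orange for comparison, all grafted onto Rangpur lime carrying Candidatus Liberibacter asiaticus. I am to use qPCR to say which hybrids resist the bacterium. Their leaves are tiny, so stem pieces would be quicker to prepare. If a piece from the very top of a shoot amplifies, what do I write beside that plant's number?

Oceanian scions on this infected rootstock can be stem-positive right to the tip while their leaves and forced regrowth remain negative and their budwood transmits nothing. So I can't write "susceptible" on that evidence.

I need three results, each compared with the sweet orange. I'll follow midribs, extracted apart from bark, for 24 months. I'll graft apical budwood onto healthy sweet orange and test the recipients. Last, I'll cut the scions back and test the new leaves.

A plant positive only in its stem stays on my bench, and those three results decide its class.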